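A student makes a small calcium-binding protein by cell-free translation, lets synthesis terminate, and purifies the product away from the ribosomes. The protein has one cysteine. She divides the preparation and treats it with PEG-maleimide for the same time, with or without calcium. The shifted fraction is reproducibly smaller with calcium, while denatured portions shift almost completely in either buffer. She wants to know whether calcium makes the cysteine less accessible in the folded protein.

**When can weaker labelling give a false impression of burial?**

It can when different ribosome-bound constructs are compared, because their cysteines reach different labelling plateaus even after leaving the tunnel.

**Does that difficulty arise here?**

No. She is testing one free protein, with no tunnel involved, and its exposed cysteine labels fully in both buffers.

**How should she analyse the gel?**

She should subtract background, divide the shifted signal by the sum of both bands, and compare conditions directly. The smaller fraction supports reduced accessibility of that cysteine when calcium is present.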